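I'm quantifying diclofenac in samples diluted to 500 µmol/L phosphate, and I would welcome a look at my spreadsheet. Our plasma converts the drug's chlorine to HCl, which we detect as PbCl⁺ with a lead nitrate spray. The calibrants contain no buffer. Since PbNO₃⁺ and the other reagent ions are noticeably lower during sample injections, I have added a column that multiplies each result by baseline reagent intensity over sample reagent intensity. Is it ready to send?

Remove that column first, because it could leave you about 30% high. Phosphate cuts lead's reagent ions roughly three times as much as it cuts PbCl⁺. They become PbH₂PO₄⁺, which is thought, though not proven, to keep reacting with HCl. This reflects lead's affinity for chloride, which its formation constants in water help predict. Instead, measure the same diclofenac standard with and without your buffer, subtract blanks, and divide your uncorrected results by the buffered-to-clean response ratio. Send them once a spiked sample shows acceptable recovery.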